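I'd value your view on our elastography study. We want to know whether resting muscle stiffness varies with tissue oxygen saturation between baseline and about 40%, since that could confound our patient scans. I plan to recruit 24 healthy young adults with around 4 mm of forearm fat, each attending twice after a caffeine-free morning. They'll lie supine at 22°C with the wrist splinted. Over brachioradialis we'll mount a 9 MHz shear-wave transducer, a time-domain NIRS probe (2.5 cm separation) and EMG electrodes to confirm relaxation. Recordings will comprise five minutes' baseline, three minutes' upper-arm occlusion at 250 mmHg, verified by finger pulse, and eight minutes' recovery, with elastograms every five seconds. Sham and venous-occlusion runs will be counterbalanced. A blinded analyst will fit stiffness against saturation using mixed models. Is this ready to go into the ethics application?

Once the cuff inflates, the brachioradialis starts drawing on the oxygen held by its trapped haemoglobin and myoglobin. A relaxed, splinted muscle uses that store slowly. As a rough estimate, saturation starts near 65 to 70% and falls by four to eight percentage points a minute, leaving most participants somewhere between the low 40s and high 50s after three minutes. Many would therefore be released before reaching 40%, and the rest would provide only a few elastograms near it. A flat relationship could then look reassuring for a range you had barely sampled.

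The other recordings are unlikely to fill that gap. On release, the muscle reoxygenates within tens of seconds and becomes hyperaemic. During venous occlusion, arterial blood initially keeps arriving, so the muscle swells with comparatively modest desaturation. The mixed model would be extrapolating at the low end, or leaning on the few people who desaturate fastest.

Several other risks are already well handled. Vascular filling could change stiffness independently of oxygen, but the venous run and the NIRS total haemoglobin signal help separate those effects. Discomfort could provoke guarding, which EMG should reveal, while the sham captures drift from lying still under the probes. Around 4 mm of fat is acceptable for time-domain NIRS at 2.5 cm, and 250 mmHg with a pulse check makes continued inflow unlikely. A somewhat longer occlusion should not cause stiffness through energy failure, because phosphocreatine maintains ATP in resting muscle well beyond these durations.

I would make one change before submitting, which is to end the arterial occlusion according to measured saturation. Keep the cuff inflated until saturation has been at or just below 40% for about 30 seconds, with a ceiling of around eight minutes and immediate release on request. I cannot predict your volunteers' exact desaturation rates, but I am fairly confident that a fixed three minutes carries a substantial risk of missing the low range your patient scans require.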